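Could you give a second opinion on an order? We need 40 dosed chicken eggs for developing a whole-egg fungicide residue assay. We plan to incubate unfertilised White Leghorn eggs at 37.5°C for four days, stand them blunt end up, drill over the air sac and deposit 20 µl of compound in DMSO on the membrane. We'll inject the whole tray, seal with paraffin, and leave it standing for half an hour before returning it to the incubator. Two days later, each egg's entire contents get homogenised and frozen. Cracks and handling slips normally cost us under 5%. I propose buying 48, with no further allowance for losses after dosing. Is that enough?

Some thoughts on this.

What could take 48 eggs below 40? I start with the ordinary losses. At 5%, I expect two or three cracks or slips, leaving 45 or 46. You would have to lose nine to fall short. That is very unlikely if the accidents are independent.

Does dosing add losses of its own? In fertile eggs, I would worry about the DMSO, the fungicide and the cooling on the bench. Any of those might harm an embryo. But these eggs are unfertilised. Nothing can die, so I see no reason to borrow a mortality allowance from embryo work.

Will six warm days spoil them? I expect the albumen to thin, the air sac to grow and the yolk membrane to weaken. Some yolks may break. Would that disqualify an egg? It would if you needed separate yolk and white, but you are homogenising everything. Rot is possible after drilling. Still, albumen resists bacteria, the hole is sealed, and only two days remain. I expect few such losses with normal clean handling.

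Could the dose escape? The volume is only 20 µl, and the eggs stand blunt end up, so I doubt it will run out. Some compound may stay on the membrane or degrade. Does that change the order? I don't think so. It affects the residue you measure, and extra eggs would not alter it.

So is the margin sufficient? Yes, I am confident that eight spares cover the losses this design is likely to have. Order 48 and proceed as planned.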